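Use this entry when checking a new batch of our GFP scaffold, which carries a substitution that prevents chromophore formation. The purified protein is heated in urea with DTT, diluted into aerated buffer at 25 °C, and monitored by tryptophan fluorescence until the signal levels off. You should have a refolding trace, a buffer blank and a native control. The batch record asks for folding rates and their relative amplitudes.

Analyse the trace as ordinary folding. A separate maturation phase matters when immature protein can complete its chromophore after refolding, and this scaffold cannot make one.

1. Correct the trace with the blank and native control, because background and bleaching distort amplitudes.
2. Fit an offset plus the fewest exponentials that leave patternless residuals, because unnecessary terms make rates unstable.
3. Report every rate and divide each amplitude by the total, because no phase comes from chromophore oxidation and none needs excluding on that account.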